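Dear student,

A neuroscientist who sees alpha-synuclein staining vanish from nerve terminals will naturally assume that the protein has left. Where it is aggregating, however, an antibody that binds beside the aggregate core can miss what remains, possibly because its site is buried. An antibody against a distant site provides the check.

Lipid biochemists have a related difficulty. They spot lipids on a membrane, coat it with blocking protein, and may find that a true binding partner no longer sticks. The coating possibly shields the lipids. In each case, a change in the target's surroundings passes for its absence. Now consider your plan.

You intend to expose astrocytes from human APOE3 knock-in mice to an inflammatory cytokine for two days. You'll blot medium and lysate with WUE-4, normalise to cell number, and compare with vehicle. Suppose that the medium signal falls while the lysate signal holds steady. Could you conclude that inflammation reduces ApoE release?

You too would be reading disappearance from one binding site, under conditions that might alter its exposure. ApoE takes the place of synuclein or lipid, and attached sialic acids may do the shielding. If the cytokine increases them on secreted protein, you will report a release defect that isn't there. Your steady lysate offers no reassurance, because cellular ApoE can carry much less of this sugar.

WUE-4 gives a reduced signal from sialylated ApoE even after SDS-PAGE, and drug treatment can increase sialylation in hepatocytes. Your cytokine may or may not do likewise, so please check. Lyse in 1% Triton X-100 with protease inhibitors, as SDS can inactivate neuraminidase. Give every medium and lysate paired incubations, with neuraminidase and with buffer, for an hour at 37°C, and blot them together. If the fall persists after complete digestion, confirm it by mass spectrometry of unglycosylated peptides. Until you have digested, call it a fall in immunoreactivity.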